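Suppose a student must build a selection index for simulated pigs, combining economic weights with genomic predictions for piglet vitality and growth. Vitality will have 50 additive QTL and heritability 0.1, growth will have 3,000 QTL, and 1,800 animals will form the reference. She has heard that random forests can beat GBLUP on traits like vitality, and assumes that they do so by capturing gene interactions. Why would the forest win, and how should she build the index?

**1. Can interactions explain the advantage?**

No, because this trait has none. A tuned forest beats GBLUP at about 50 purely additive QTL, especially with few reference animals and low heritability. The likely reason is that trees split early on markers near large QTL, while GBLUP assumes many small effects. That explanation is unproven, and a sparse linear model such as BayesB might do equally well or better.

**2. Which model should predict each trait?**

She should tune a forest for vitality on a separate replicate, and compare it with GBLUP and BayesB on shared replicates, correlating predictions with a later generation's true breeding values. Growth should stay with GBLUP, because the forest's lead is already gone at 100 QTL.

**3. Can forest predictions go straight into the index?**

No. They are too compressed, so vitality would receive too little weight. In a calibration replicate, she should fit true value = a + b × prediction, using animals outside the training set, and expect b above one. She should then transform the candidates' forest predictions with that line before applying the economic weights.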